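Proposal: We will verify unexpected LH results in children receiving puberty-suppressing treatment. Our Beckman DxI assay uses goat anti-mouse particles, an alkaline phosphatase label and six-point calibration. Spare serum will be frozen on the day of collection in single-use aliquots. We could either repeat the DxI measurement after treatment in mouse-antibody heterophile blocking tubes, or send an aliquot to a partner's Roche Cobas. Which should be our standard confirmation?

Review: Readers may worry about repeated freezing and thawing, but your single-use aliquots dispose of that.

My concern is that the first option introduces a reagent for which the measuring system has an affinity. A confirmation step is useful only if it adds no error of its own, and an additive that binds the assay components can disturb even a specimen that was reading correctly.

In this case the blocker supplies mouse antibodies and the particles carry antibodies against mouse. Their interaction is the suspected cause of a known fault, which is that the tubes can drive Beckman LH upward. Most specimens barely respond, so a brief trial could look reassuring, but a considerable minority come back at 2 to 40 times their untreated value. A well-suppressed child could appear to be failing treatment and have the dose increased needlessly.

Choose the Cobas, and send untreated serum. Those erratic rises don't appear on Roche, and they are too uneven to remove from DxI results by calculation. Establish the ordinary difference between the analysers with untreated pairs, so that a modest offset isn't labelled interference, and pursue any disagreement well beyond it. If you later add blocking as a supporting test, measure both aliquots on both analysers and flag changes greater than 2.8 times the replicate CV. The proposal should state that a fall into agreement supports interference, that an unchanged value doesn't exclude it, and that a DxI-only increase will never be reported as the corrected concentration.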